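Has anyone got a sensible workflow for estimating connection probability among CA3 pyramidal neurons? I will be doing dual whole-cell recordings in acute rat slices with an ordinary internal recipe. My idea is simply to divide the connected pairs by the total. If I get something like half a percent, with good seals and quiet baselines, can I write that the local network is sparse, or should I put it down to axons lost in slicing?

Either conclusion would blame the tissue for something your pipette solution does. In acute rat CA3 slices, an ordinary internal containing ATP and GTP misses most excitatory connections between pyramidal cells. You get under 1% with it and about 4% without those two ingredients. As for slicing, most pyramidal cells in these slices keep long axons, and putative contacts greatly outnumber the connections detected.

Good seals won't warn you, because a connection that is already silent leaves nothing odd in the trace. One possible explanation is that nucleotides expelled as the pipette approaches suppress transmission, though they might instead act inside the recorded cells. You don't need to settle that to fix your protocol.

Here is what to do.

1. Make your internal without the Mg-ATP and without the Na2-GTP, which are normally about 2 mM and 0.4 mM. Drop them together. Nothing has to be added in their place.
2. Record pairs sequentially at 33–35°C. The recipe works under those conditions, in mostly juvenile tissue.
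3. Fire one cell and look for a direct excitatory response in the other, logging every test, including the blanks.
4. Keep an eye on response size over time, as nucleotide-free solutions can cause a gradual rundown.
5. Collect hundreds of pairs. At the expected rate, 300 would give you only about a dozen connections.
6. Divide connections by tests, keeping any standard-solution data separate. Treat the answer as a lower bound, because the recovery seems to be partial.

Don't be reassured if your usual internal gives plenty of inhibition relayed through interneurons. That shows up about as often with either solution, so it cannot vouch for the direct connections.

For your paper, make the new internal, do the count with it, and write that local connectivity is at least the fraction you detected under those stated conditions.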